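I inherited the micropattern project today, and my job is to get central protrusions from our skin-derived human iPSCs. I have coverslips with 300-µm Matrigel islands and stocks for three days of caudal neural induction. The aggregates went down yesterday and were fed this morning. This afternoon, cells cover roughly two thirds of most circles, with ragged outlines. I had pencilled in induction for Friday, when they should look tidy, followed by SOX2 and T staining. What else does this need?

I need to induce today. These islands are over half covered and still show bare matrix, which is the state that favors protrusions. By Friday they will probably be full, and I would get mostly domes. I will add 10 µM SB431542 and 3 µM CHIR99021 now, for three days with daily changes. Staining would not warn me of a late start, since domes usually have SOX2 inside and T outside too. On day three I will judge shape separately, looking in confocal side views for a peak rising from a flat base.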